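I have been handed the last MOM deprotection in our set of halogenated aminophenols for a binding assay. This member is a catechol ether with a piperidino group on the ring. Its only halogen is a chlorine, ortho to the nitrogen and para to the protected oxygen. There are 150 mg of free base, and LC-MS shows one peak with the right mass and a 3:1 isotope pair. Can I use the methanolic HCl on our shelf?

With donors in these positions, I would worry about an aryl bromide, because HCl can strip its bromine or replace it with chlorine. I would then generate HBr from acetyl bromide in methanol and isolate the hydrobromide. But my ring carries chlorine, so HCl already matches it and introduces no different halogen to exchange. Switching acids would gain me nothing. I will stir the compound in methanolic HCl at room temperature, confirm conversion, evaporate to the hydrochloride, and run my normal NMR and LC-MS checks.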